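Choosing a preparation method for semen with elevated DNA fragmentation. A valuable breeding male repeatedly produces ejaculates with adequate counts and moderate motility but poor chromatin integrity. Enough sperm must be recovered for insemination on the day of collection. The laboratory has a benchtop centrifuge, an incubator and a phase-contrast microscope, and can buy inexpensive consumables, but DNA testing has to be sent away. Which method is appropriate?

Density gradient centrifugation through silane-coated silica is the best starting point. It favours dense, mature sperm, which tend to have better chromatin, and usually recovers enough for insemination within an hour.

1. Collect every one to two days during the preceding week, because DNA damage accumulates during storage in the male tract.
2. Dilute the semen promptly in warm extender to no more than 100 million sperm/mL.
3. Layer 1 to 2 mL over 2 mL each of 40% and 80% isotonic colloid, or the concentrations specified for the species. Use more tubes rather than overloading them.
4. Centrifuge at 300 × g for 20 minutes at room temperature with the brake off.
5. Remove the upper layers, transfer the pellet with a clean pipette and wash once in 5 mL of medium at 300 × g for 5 to 10 minutes.
6. Resuspend, check count and motility, and inseminate promptly, since warm holding adds damage.

Recovery is commonly 20 to 50%, so plan to process up to five times the required dose. Where doses are large, as in horses or pigs, a single layer of species-specific colloid in 50 mL tubes is more practical. Swim-up is cheaper, and microfluidic chambers often reduce fragmentation further, but their low yields suit IVF, ICSI or very small doses. Simple washing leaves the damaged sperm in place.

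For a stallion, iodixanol flotation is another option. Intact sperm tend to rise in 30% iodixanol while dead and fragmented ones sink, but both float on 40%. Mix extended semen 1:1 with 60% stock and layer it between 40% below and 20% above, using 2 mL of each. Spin at 1,000 × g for 20 minutes, discard the surface band and collect the 20%/30% interface. Recovery may be only a fifth, which can require deep intrauterine insemination, and larger volumes and pregnancy rates remain untested.

Better motility does not prove better DNA, so validate the method beforehand. Send paired raw and processed aliquots from two or three ejaculates for the same assay, frozen as the testing laboratory directs. Including a swim-up fraction tests the fallback in the same shipment. If fragmentation falls consistently, count and motility are sufficient checks on the day.

The male should also be examined for fever, heat stress and reproductive tract disease, allowing about two months for improvement after correction. If fragmentation remains high, inseminating young, fertile females close to ovulation gives the best chance.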